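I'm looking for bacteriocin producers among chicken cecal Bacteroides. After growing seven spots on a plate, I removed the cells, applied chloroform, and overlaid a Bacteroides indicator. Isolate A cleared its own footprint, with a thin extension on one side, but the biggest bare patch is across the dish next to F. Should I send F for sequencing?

Hold off, because being beside that patch does not make F its source. A poorly diffusing peptide from A, or another isolate, could have ridden the liquid overlay across the dish and inhibited growth where it settled. Repeat the assay with each of the seven alone, plus a producer-free control. Sequence those that inhibit reproducibly, counting streaks and scattered patches even when they differ between repeats. Such movement is inferred from limited observations, so pour duplicates from opposite sides and check whether the streaks reverse. Simply spreading the spots out is unreliable, since no safe separation is established.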